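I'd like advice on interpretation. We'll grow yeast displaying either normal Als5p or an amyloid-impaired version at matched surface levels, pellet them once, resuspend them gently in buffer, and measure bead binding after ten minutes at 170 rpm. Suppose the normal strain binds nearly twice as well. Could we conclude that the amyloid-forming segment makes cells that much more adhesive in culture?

Most people would ask about unequal expression, but your matched surface levels cover that.

My concern is the disturbance between growing the cells and testing them, since a response to preparation can pass for an inherent trait. Young neurons dye-filled in live brain slices can show fewer synaptic spines than those fixed in place, possibly because handling makes spines retract.

Your spin probably clusters normal Als5p while leaving the mutant unresponsive. Much of the supposed advantage could therefore arise after harvest.

So you couldn't conclude that yet. Pelleting once and resuspending gently can itself multiply initial Als5p binding by about 1.7, with no vortexing. Grow both strains in medium buffered with 50 mM MES at pH 5.5 and assay them directly, in triplicate from at least two cultures. Include samples spun and returned to the same medium to test your transfer, but base the claim on the difference between never-centrifuged cells.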